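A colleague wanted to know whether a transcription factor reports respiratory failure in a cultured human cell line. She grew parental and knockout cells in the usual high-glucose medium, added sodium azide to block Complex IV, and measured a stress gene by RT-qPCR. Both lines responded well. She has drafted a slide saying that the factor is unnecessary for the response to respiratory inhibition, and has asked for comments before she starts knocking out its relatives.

That slide could dismiss the very factor that carries the signal. Azide also acts on other metalloproteins, so it might induce the gene by a separate route that the knockout leaves intact. For now, she can say only that induction by azide is largely independent of the factor.

Before making more knockouts, she should run a time course in both lines with antimycin A and rotenone alongside azide. Galactose medium would make the cells rely on respiration. For each compound, she should calculate (knockout treated − knockout untreated)/(parental treated − parental untreated) from linear expression values. Low retention with both selective inhibitors would implicate the factor even if retention with azide stayed high.

She should also add azide to cells lacking Complex IV, in a medium that supports them, with parental cells treated alike. Their own untreated level is the baseline, since it may already be raised. Any further induction cannot come from blocking the missing complex.

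Such masking is known for cyanide in Candida albicans. Only these controls can show whether it applies to her cells.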